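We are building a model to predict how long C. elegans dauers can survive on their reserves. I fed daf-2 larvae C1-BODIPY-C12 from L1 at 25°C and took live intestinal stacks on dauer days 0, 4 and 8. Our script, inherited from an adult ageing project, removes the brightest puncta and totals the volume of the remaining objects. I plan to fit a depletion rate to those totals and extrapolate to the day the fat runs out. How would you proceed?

A quick fit would start from far too small a reserve, making both the rate and the exhaustion date unreliable. Your script assumes that bright puncta are gut granules, which is reasonable in adults and late non-dauer larvae. In day 0 daf-2 dauers they are mostly lipid droplets, so it deletes the stores you want to model.

1. Return to the raw stacks and check staging. Day 0 should fall about 48 hours after the L1 shift. Keep that timing consistent across batches, since droplets are largest at around 32 hours.

2. Grow daf-2; glo-4 worms, which lack gut granules, in parallel with daf-2. Supply the same dye from L1 and use one set of imaging settings.

3. Compare the strains on day 0. If the bright pattern survives the mutation, granules are a minor contributor and you should switch off the exclusion. If it is lost, the puncta were probably granules and you should measure droplets by fixed staining.

4. Repeat that comparison on days 4 and 8. The evidence for droplets is limited to newly formed dauers, and your slope depends equally on the later images.

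5. Stain fixed siblings with BODIPY or Oil Red O at all three ages. Look for the same pattern and size changes as in live animals. If any age fails validation, use fixed measurements throughout the series.

6. Segment the validated droplets, including bright ones, and total their volume in a consistent region of each worm. Do not derive a percentage correction from the mutant images, because that check is qualitative.

7. If the decline looks linear, fit V(t) = V₀ − kt, where V₀ is starting volume and k is daily loss. The projected exhaustion time is V₀/k. Compare it with observed survival, since consumption may slow and dauers can die for other reasons.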